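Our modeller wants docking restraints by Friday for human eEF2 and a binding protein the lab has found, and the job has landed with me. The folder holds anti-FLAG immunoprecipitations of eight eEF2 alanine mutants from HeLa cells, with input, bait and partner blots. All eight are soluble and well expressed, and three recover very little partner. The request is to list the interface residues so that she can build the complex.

A restraint asserts that a residue touches the partner, and the software will satisfy it even if I am wrong. Do these blots justify that? eEF2 is switched off by phosphorylation at T56. A substitution elsewhere could raise that phosphorylation and lose the partner indirectly, while leaving solubility untouched. I have no evidence yet that this happens in eEF2, so I should look.

First I will locate the threonine in our construct, since it is T57 if the initiator methionine is counted. Then I will put T56A into wild type and each of the three weak binders, and precipitate those four alongside their parents. I need partner and phospho-T56 signals, each divided by bait. T56A alone serves as the antibody's blank and the reference for the doubles, while the singles are referred to wild type.

Any residue whose mutant gains phosphate and is rescued by T56A comes off the list. Partial rescues stay ambiguous. Those that fail either way become tentative restraints once I have excluded misfolding. I had better tell her Friday is too soon.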